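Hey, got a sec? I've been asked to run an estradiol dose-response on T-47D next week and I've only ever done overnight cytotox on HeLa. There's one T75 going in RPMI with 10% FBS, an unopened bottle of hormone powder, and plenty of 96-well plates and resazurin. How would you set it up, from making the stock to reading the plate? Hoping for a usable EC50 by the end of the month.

I'd run a six-day growth assay in estrogen-depleted medium. Order phenol red-free RPMI and charcoal-stripped FBS today, because ordinary serum contributes picomolar estradiol, enough to distort your EC50.

1. Split the T75 now, keeping a backup in regular medium. Move the assay cells into phenol red-free RPMI with 5% stripped serum for four days, changing it twice.

2. Check that the powder is plain 17β-estradiol, and weigh about 10 mg with gloves in a powder enclosure, as it's a reproductive hazard and carcinogen. Dissolve at 2.72 mg/mL in ethanol for 10 mM, and store in glass at −20°C.

3. Seed 4,000 cells per well in 100 µL of stripped medium and let them attach overnight. Fill the outer wells with PBS to limit evaporation, and leave a few with medium only as blanks.

4. Prepare nine concentrations, 0.1, 1, 3, 10, 30, 100 and 300 pM, then 1 and 10 nM. Make each at 1,000 times final strength in ethanol and dilute 1:1000 in medium. Remove the seeding medium a few wells at a time and add 200 µL per well. Use five wells per dose and a 0.1% ethanol control.

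5. Replace completely with fresh medium at final concentrations every two days. Pipette vehicle first and work upward, since tiny carryovers matter.

6. On day six, check that the wells aren't confluent, then add resazurin to about 44 µM. Incubate for two to four hours and read fluorescence at 560 nm excitation and 590 nm emission.

7. Subtract blanks, normalize to vehicle and fit a four-parameter logistic curve against log concentration. Expect an EC50 in the picomolar to tens of picomolar range.

Each run takes about 11 days, so stagger three independent runs a few days apart. If the first is flat, add 100 nM fulvestrant to some vehicle wells next time. Reduced growth suggests residual estrogen, without proving it explains the flat curve, so wash more and deprive longer. Also try 1,000 cells per well with complete daily medium changes, since factors the cells secrete can blunt the response. That's less certain in stripped serum, so run it beside your usual schedule. If wells look denser but resazurin barely changes, stain the same plate with crystal violet.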